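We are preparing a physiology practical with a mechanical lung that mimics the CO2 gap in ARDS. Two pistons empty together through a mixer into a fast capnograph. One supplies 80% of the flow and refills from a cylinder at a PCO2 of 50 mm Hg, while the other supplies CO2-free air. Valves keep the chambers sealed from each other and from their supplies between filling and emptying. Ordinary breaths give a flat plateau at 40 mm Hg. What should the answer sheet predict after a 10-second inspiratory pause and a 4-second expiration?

The answer sheet should predict 40 mm Hg, using ordinary dilution.

That calculation would mislead in a passively ventilated patient. In living lungs, blood keeps delivering CO2 during a long pause, gas mixes between regions, and slow regions contribute more during a long expiration. The first breath out then tends to read 1–2 mm Hg above arterial PCO2, even with a sizeable gap beforehand.

Your chambers, however, are sealed throughout the pause. Neither gains CO2 or exchanges gas with the other, and the pistons deliver the same proportions however long they wait. The flat plateau also indicates that the analyser already has time to settle. Your apparatus really does have fixed dilution.

Have the students weight each chamber's PCO2 by its share of the flow, giving 0.8 × 50 + 0.2 × 0 = 40 mm Hg. They can then recover the simulated dead-space fraction as (50 − 40)/50 = 0.20, with or without the pause. If the reading shifts appreciably, check the valves for leaks and recalibrate the capnograph.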